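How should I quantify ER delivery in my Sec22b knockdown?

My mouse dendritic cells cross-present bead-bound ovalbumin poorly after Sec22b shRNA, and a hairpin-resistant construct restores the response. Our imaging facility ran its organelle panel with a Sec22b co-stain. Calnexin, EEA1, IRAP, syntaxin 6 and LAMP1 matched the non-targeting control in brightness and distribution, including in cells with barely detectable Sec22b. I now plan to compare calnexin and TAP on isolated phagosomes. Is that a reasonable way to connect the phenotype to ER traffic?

The detail that stands out is that IRAP and syntaxin 6 are normal even in your most depleted cells. Sec22b shRNA can nearly wipe out the storage endosomes they mark, although the evidence is limited to one hairpin. When that happens, interpretation becomes difficult, because IRAP loss alone speeds phagosome maturation and compromises cross-presentation. Your cells have kept the compartment, so your plan is reasonable as it stands.

1. Prepare non-targeting, knockdown and rescued cells in parallel. Confirm Sec22b levels and comparable viability in the batches you use.

2. Pulse with ovalbumin beads for 20 minutes, wash, and collect after zero or 40 minutes of chase. Check that uptake is similar, since fewer beads would also mean less presentation.

3. Label any beads still on the cell surface so that you can exclude them. Then break the cells gently in the cold and recover the phagosomes.

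4. Stain for calnexin and TAP, permeabilizing if the epitopes require it. Include antibody background controls, plus beads added only at homogenization to show how much ER sticks during preparation.

5. Gate on single internalized beads and acquire every sample at the same cytometer settings. Subtract background from the median fluorescence.

6. Repeat with independent cultures and compare conditions within each repeat. Count cultures as your replicates, however many phagosomes you record.

7. Measure presentation on the same batches, including a titration of ready-made peptide to check that the cells can still display it and stimulate T cells.

If phagosomal calnexin and TAP drop with knockdown and return with rescue, in step with presentation, the usual reading is justified. Your data would support a role for Sec22b-dependent ER delivery in cross-presentation. If they do not drop, you have no evidence of a delivery defect at those times. Nothing you describe calls for IRAP-knockout comparisons or further endosome imaging.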